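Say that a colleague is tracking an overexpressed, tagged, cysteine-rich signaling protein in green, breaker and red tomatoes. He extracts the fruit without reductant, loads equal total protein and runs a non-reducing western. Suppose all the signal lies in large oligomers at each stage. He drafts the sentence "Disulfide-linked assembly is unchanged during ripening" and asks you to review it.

The blot doesn't yet support that sentence. With every lane entirely oligomeric, the readout is at its upper limit, where differences in a cysteine-rich protein can go unseen. That is reason to test these extracts further.

He should re-extract each stage with and without N-ethylmaleimide, keeping this thiol blocker if it yields more monomer. After removing the excess, he should blot unboiled aliquots at 0 and 4% final β-mercaptoethanol, with the two sets spaced apart and the wells transferred too.

If blocking alone produces mixtures, he can compare those lanes. Otherwise, he should first try partial reduction at a dose that leaves both monomer and oligomer visible. Pure monomer at 4% calls for less, pure oligomer calls for more, and no response to any dose suggests aggregation.

Equal total protein isn't sufficient, as the tagged protein's level must also match across stages. Protein concentration, dose, time and temperature must be identical. He should then rewrite his sentence around oligomer/(monomer + dimer + oligomer) from independent fruit, describing it as oligomer persisting after treatment.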